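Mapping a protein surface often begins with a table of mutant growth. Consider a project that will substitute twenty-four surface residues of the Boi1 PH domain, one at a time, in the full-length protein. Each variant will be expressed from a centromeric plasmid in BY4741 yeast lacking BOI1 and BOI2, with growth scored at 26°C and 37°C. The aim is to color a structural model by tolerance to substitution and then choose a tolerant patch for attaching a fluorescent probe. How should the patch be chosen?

The choice depends on whether the residues colored as tolerant really are, and the two proposed plates cannot establish that. In this yeast system, several full-length boi1 alleles fail at 35°C although they support growth at both 26°C and 37°C. The PH-domain substitution W794R shows the danger for a map: it causes temperature sensitivity, yet the full-length protein carrying it supports growth at 37°C. A position like this could be marked as harmless and chosen for the probe.

Build the growth table with intermediate temperatures before coloring anything.

1. Introduce each variant by plasmid shuffling at 26°C, removing the covering wild-type plasmid so that the variant is the cell's only Boi protein. Record variants that cannot replace it as nonfunctional.
2. Grow the viable strains at 26°C, equalize their densities, and spot serial dilutions with wild type on every plate.
3. Incubate matching plates at 26, 30, 35 and 37°C, and read them after two days.
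4. Score each variant against wild type at each temperature, and classify it by its worst result. Averaging would let three good plates hide one failure.
5. Color a substitution as tolerated only if growth resembles wild type at all four temperatures. Color it as conditional if the strain grows at 26°C but is defective on any warmer plate. Leave it uncolored if the 35°C result is missing.
6. Look on the model for a cluster of exposed positions whose substitutions are tolerated.

Apply the full series to all twenty-four variants. W794 lies beside a predicted pocket for the lipid PI(4,5)P2, but altered lipid binding is only a possible reason for the recovery at 37°C, so distance from that pocket does not excuse a residue from testing.

Growth profiles also change with the construct, and the version engineered to carry the probe will be a new one. Choose the patch from the four-temperature map, and put the finished construct through the same four plates before using it.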